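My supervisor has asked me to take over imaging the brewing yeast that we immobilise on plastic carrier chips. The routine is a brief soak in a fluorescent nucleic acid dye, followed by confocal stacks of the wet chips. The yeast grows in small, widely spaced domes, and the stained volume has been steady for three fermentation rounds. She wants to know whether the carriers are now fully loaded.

I wonder whether the dye reaches the middle of those domes. Even sparse growth can stain as shells, hiding a large gain in cells, though I do not know whether our yeast does. I will look for dark cores in XZ and YZ views of the biggest domes. Over the next rounds, I will also halve each sampled chip, imaging one piece and counting cells released from the other per unit area. If counts climb while hollow domes give a constant volume, I will trust the counts and tell her that loading continues.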